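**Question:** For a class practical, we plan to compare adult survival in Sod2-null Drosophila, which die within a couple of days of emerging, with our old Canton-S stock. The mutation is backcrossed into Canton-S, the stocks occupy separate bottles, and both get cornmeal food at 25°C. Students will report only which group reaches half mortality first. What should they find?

**Best answer:** Most people would ask about genetic background, but your backcross covers that.

You are also using a separately kept stock as the standard of health, and whatever it silently carries enters the comparison. In flies, unnoticed Nora virus probably shortens life enough that an infected control can make a mutant seem 30–60% longer-lived. That is why longevity studies call for RT-qPCR screening, embryo bleaching and retesting.

To mislead your students, however, infection would have to reverse the order of death. Your Canton-S may well be infected, but even after losing 40% of its lifespan it would live for weeks, while the mutants last a day or two. The gap might change, but nobody is reporting its size.

Expect the mutants to reach half mortality first, and run the practical with the stocks as they are.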